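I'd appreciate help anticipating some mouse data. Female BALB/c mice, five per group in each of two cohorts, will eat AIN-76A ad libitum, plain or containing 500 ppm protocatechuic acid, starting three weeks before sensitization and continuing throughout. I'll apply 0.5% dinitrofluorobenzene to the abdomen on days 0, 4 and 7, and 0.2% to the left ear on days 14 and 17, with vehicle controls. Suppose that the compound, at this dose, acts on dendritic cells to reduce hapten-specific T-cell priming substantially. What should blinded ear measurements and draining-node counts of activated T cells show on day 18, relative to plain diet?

The ear response to dinitrofluorobenzene depends on hapten-specific T cells primed by dendritic cells after the abdominal applications. Feeding starts three weeks earlier, so the compound will be present throughout priming. Substantially weaker priming leaves fewer effector and memory cells to respond on days 14 and 17, which means less cytokine release, leukocyte recruitment and edema. Day 18, about 24 hours after the second challenge, is a suitable time to see this.

Could the supplemented mice simply eat less and mount a weaker response for nutritional reasons? That would require a sustained shortfall in intake. At 500 ppm, the compound makes up only 0.05% of an otherwise identical, complete diet. A 20 g mouse eating roughly 3 g daily would receive about 1.5 mg, or 75 mg/kg. This displaces essentially no nutrients and is a modest dose of a simple dietary phenolic acid, so undernutrition is unlikely to affect the comparison.

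Vehicle controls should stay near baseline on both diets, while hapten-treated mice on plain diet should have clearly thickened left ears and enlarged draining auricular nodes. Relative to those mice, **the protocatechuic acid group should show less ear swelling and fewer activated T cells in the draining nodes**. Both measures will probably remain above vehicle levels, and the direction should be the same in both cohorts.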